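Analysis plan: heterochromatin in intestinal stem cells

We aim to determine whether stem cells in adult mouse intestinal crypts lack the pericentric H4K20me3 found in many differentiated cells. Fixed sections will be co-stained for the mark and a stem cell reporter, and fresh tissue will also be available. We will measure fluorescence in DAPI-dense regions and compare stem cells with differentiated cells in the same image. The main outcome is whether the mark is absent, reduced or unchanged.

Before any cell is scored as negative, adjacent sections will be compared after two on-slide post-fixes: 30 minutes at 37 °C and 10 minutes at room temperature. Both will be cleared of embedding medium first, then stained and imaged identically.

The reason is that one cell type's staining need not validate another's. In day 11.5 mouse germ cells, routine preparation makes H4K20me3 seem absent beside normally stained neighbours, although it is only reduced, and the longer treatment preserves it. Whether intestine behaves this way is not established. The paired sections will test that in our material.

Because extended fixation fails for some targets, we will also prepare nuclear spreads by gradually drying freshly dissociated crypt cells on slides covered with fixative containing Triton X-100. We will compare mean pericentric intensities between the cell types.

Signal seen only after extended fixation will identify the routine negative as an artefact. Negative results in both preparations, with well-stained differentiated cells, will support loss without proving it. If either reveals the mark, we will report it as present, and as reduced only if our measurements show that.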